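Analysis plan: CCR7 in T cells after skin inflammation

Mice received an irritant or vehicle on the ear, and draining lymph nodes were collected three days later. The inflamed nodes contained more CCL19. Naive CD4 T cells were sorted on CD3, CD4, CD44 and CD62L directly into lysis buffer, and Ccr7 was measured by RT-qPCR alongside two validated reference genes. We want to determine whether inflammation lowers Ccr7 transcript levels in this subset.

We will compare normalized transcript levels directly. For each mouse, we will subtract the mean reference Ct from the Ccr7 Ct, then compare groups by Welch's t-test, reporting a confidence interval.

Extra CCL19 can distort surface staining by occupying CCR7 and hindering antibody 4B12, which calls for paired acid-washed and mock-washed aliquots. Here, neither sorting nor measurement uses a CCR7 antibody, so stripping is unnecessary. Reports of that interference vary, and anyone adding surface staining later should check it by loading cells with CCL19 on ice.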